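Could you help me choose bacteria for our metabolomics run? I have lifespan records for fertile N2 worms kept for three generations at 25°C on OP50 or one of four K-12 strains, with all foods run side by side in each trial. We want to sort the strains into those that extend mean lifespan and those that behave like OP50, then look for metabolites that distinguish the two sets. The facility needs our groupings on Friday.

Base the groupings on an early-weighted Wilcoxon test and mean lifespan differences. At 25°C, diet mostly changes early mortality, and curves later converge or cross. Logrank can therefore miss a 15% gain, putting a beneficial strain among your controls.

Before looking, commit to comparing each strain with OP50 using R's `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. Correct for four comparisons and report logrank alongside. Call a strain OP50-like only if the confidence interval for its Kaplan-Meier mean difference excludes effects you care about. A logrank p-value sets no such bound.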